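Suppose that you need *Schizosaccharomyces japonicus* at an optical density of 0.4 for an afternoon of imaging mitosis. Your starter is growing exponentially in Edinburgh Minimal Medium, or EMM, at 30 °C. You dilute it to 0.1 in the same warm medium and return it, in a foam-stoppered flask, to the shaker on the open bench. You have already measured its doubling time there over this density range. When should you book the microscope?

Book it for two doubling times after dilution, since you need a fourfold increase. You may remember a caution about EMM, but that concerns cultures without oxygen. There, this yeast needs no added sterols and can grow about as fast as in air at 37 °C, yet laboratories differ for unexplained reasons. You would then pilot EMM after an anaerobic passage in it, keeping yeast extract with supplements or buffered, supplemented yeast nitrogen base in reserve. Our flask is shaking in air, so keep your medium and use the doubling time you measured.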